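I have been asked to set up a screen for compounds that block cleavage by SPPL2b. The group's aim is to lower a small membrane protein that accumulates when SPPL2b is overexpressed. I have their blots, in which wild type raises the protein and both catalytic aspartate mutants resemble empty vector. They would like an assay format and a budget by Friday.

Blots like these arise whenever the increase needs the aspartates. SPPL2b might cleave something that removes our protein, or it might use those residues to hold and shelter the protein uncut. Either aspartate mutation could destroy both functions, so their agreement settles nothing. If sheltering is the cause, I could find excellent cleavage inhibitors that leave our protein untouched.

Before budgeting, I need an inactive enzyme with both aspartates intact.

1. I will try several substitutions in the conserved PAL motif and keep one with normal expression and localization but no detectable cleavage.
2. I will co-express our protein with vector, wild type, each aspartate mutant, the PAL mutant, and an active mutant altered near an aspartate to control for local disturbance. I will test each on a known substrate.
3. From normalized levels, I will calculate R = (mutant − vector)/(wild type − vector), with an interval across replicates. A nonsignificant difference from wild type will not establish equivalence.
4. I will compare co-immunoprecipitation, correcting for target recovered, with a related protease from the same compartment as a specificity control.

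If any inactive mutant gives R near one, cleavage is dispensable, and I should screen on abundance instead. A PAL mutant that works while the aspartate mutants lose binding would point to shelter at the active site. If all inactive mutants lose the effect but still bind, the cleavage screen is reasonable. If they all stop binding too, I still won't know.

I will probe occupancy by asking whether our protein blocks substrate cleavage by SPPL2b but not its relative, remembering that inhibition during overexpression may not matter physiologically. Then I will check mRNA, turnover, and endogenous levels in knockout cells.

The sheltering model rests on one overexpressed pair, without a structure, so I cannot guess its likelihood here. Friday's budget will put these controls first.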